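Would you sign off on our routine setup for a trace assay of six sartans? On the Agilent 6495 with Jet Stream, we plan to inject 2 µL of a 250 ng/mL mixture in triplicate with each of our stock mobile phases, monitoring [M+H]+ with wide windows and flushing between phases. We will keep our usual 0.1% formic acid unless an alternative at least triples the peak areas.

A comparison like this assumes that the winner will fit within the measuring range. If you leave room only for the modest improvements familiar from other compounds, an unusually large one runs into the ceiling and is recorded as modest too.

Optimised sartan methods are linear to about 300 ng/mL, and your mixture sits close to that. If your instrument saturates any sooner, the best phase will be compressed while formic acid stays on scale. You would understate the benefit, and with severe saturation might reject the phase you most need.

The gain to allow for is large. With 1 mM ammonium fluoride, most sartans give around ten times their formic acid response on this source. You couldn't guess that from acidic herbicides or perfluorinated acids, whose negative-mode signals differ by 20–40%. It is an unexplained observation from one laboratory, and individual sartans may fall short.

So make sure that 1 mM ammonium fluoride is among your candidates, and dilute the mixture to 5–10 ng/mL. Keep the triplicates, and calculate the ratio of mean areas separately for each drug. Finally, confirm that the winner lowers the concentration at which the weaker transition stands ten times above the noise.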